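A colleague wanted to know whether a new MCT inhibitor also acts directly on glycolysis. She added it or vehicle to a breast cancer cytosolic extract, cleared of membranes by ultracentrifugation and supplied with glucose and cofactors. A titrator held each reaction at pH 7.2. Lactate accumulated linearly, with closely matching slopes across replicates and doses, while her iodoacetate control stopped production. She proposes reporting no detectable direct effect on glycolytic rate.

Rejecting this result because lactate output can conceal transporter inhibition would discard a sound experiment.

That concern belongs to intact cells. There, partial MCT blockade traps lactate behind the plasma membrane, and the steeper gradient can restore export. Alternatively, a small decline in cytoplasmic pH can slow glycolysis and make export look limiting. Outcomes differ among labs and cell types, so anyone making a cellular claim should check sustained flux against measured permeability while following intracellular pH.

Her extract, however, has no membranes. Lactate appears directly in the solution she samples, so there is no export step and no gradient to build. The titrator also fixes the pH that the enzymes experience. A permeability assay would have nothing to measure.

She should proceed with her ordinary analysis: fit lactate against time for each reaction, divide the treated slopes by the vehicle slope, and give confidence intervals. Iodoacetate shows that the assay can detect inhibition. Her conclusion stands for this extract at the concentrations tested.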